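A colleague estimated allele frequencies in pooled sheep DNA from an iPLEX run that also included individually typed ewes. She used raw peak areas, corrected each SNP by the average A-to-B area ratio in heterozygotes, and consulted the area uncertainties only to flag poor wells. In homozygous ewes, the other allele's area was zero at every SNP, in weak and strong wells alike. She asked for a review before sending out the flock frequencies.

Look first at the absent allele in homozygotes. When it picks up spurious area, homozygotes drift inward, and it is worth subtracting each peak's uncertainty and calibrating pools against all three genotype means. Here that area is zero throughout, so homozygotes already lie at 0 and 1. Subtraction has nothing to tighten and could erase faint real peaks.

Her usual correction is appropriate. With k as the mean heterozygote A/B ratio, the B frequency is k × area_B/(area_A + k × area_B). She can send the frequencies as calculated.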